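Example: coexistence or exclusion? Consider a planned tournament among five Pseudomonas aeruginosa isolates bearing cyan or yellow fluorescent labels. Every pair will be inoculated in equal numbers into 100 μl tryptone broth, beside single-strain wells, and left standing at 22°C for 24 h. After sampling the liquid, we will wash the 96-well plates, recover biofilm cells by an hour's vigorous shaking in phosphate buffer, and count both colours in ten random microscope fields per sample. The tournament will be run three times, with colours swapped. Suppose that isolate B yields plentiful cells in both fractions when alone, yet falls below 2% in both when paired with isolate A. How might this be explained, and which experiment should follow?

Isolate B grows well alone, so its fall from half the inoculum to below 2% represents a roughly fiftyfold or greater disadvantage in A's company. Colour swapping makes a label cost or unequal visibility an unlikely explanation.

If exclusion were the wrong reading despite satisfactory controls, the unseen step would be biofilm recovery. Shaking might release an outer layer of A while leaving B attached underneath, an arrangement that single-strain wells cannot reproduce. To conceal an evenly mixed biofilm, however, recovery would have to favour A about fiftyfold, although B is readily recovered alone. B would also have to vanish from the liquid, which is sampled before shaking. Recovery bias could alter the exact percentage or hide a small refuge, but is unlikely to explain both fractions.

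The other risk is assuming that exclusion proves killing. Plentiful growth at 24 hours can conceal a longer lag or slower growth, allowing A to take the nutrients first. A would need five or six extra doublings, a large advantage between isolates that both thrive in this broth, though solo growth curves would readily check it. Direct antagonism is more plausible, since P. aeruginosa isolates commonly produce pyocins active against one another.

The likeliest reading is that A competitively excludes B, probably through a pyocin. The next experiment is to expose B to filtered supernatant from A and from the mixed culture, diluted into fresh broth, following viable counts against B's own supernatant and medium controls, with A also tested as a recipient. Serial dilutions should be spotted on a lawn of B. Killing despite fresh nutrients would support a released antagonist, with clearing that fades evenly suggesting a pyocin and discrete plaques indicating phage. If the supernatants are inactive, comparing mixed and membrane-separated cultures would test for dependence on contact.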